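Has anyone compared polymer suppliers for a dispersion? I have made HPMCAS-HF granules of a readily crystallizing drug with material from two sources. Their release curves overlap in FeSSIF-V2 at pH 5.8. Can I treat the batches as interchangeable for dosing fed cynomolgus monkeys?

Not yet. Both could pass at 5.8 and stall lower in the fed monkey's intestinal range of about pH 5–6, where this polymer barely dissolves. Compare them at pH 5.0, 5.5, 5.8 and 6.0 beside a crystalline control, loading at least twice crystalline solubility, and inspect the leftovers microscopically. A batch that fails to exceed that solubility at 5.0–5.5 and contains crystals may give lower, much later exposure, even if the other batch matches it. Animal evidence is sparse, so check by dosing fed and fasted.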